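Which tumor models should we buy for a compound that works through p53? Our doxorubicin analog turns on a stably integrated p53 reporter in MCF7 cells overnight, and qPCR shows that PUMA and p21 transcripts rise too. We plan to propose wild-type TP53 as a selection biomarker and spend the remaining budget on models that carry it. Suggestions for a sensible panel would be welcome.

Your parent compound, doxorubicin, evicts histones as well as breaking DNA. Nucleosome disruption can induce reporters and endogenous targets without p53, so your assays could agree while your biomarker rationale is wrong. Before buying models, rerun both in parental and matched p53-knockout MCF7 cells. Include bleomycin, which breaks DNA but spares nucleosomes and should activate only the parental reporter. If knockout abolishes your analog's response, it is p53-dependent. If induction persists, these data don't justify excluding p53-deficient models. Reports of this effect are mixed, so check your analog directly.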